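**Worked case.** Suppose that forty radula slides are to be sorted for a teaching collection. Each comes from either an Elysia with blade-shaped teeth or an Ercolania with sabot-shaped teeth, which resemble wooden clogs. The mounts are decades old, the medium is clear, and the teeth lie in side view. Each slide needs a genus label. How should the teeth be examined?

Old mountant can obscure a specimen, but these preparations are still clear.

The task invites judging a whole series from a few members, which misleads when the deciding feature changes along the series. Fine denticulation can do so in Elysia: a smooth active tooth may share its radula with an older denticulate one, so that a brief inspection gives a false score of smooth.

Some of these slides may well hold such mixtures. The labels, however, depend on the outline of the whole tooth, and a blade remains a blade with or without minute denticles. No overlooked edge could move a slide into the other genus.

Use an ordinary compound microscope, find one or two intact, fully formed teeth in profile, and label each slide by their shape.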